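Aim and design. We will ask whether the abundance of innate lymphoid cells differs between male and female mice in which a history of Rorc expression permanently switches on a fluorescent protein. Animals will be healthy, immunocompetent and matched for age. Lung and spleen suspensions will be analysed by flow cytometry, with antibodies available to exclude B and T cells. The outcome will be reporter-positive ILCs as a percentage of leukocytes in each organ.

Population definition. ILCs will be required to lack CD5. Exclusion by CD3 and TCRβ alone leaves labelled T cells that can account for 70–80% of the gate in these organs, so an apparent sex difference in ILCs could really be a difference in T cells.

Gating. We will take live CD45-positive singlets, remove events bearing B220, CD3 or TCRβ, and select reporter-positive cells. CD5 will be read on a dedicated detector, with its threshold fixed against a fluorescence-minus-one tube and each sample's T cells.

Calculation. With f denoting the CD5-positive share of that gate, the outcome will equal the apparent percentage × (1 − f), on the assumption that the positive cells are all T cells and the negative cells are ILCs. Each organ from each animal will have its own f. Should the leak arise from staining or gate placement, it could also shift with the panel, so we will keep reagents constant and tabulate f by batch.

Decision rule. Any conclusion about sex will rest on the corrected percentages alone.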